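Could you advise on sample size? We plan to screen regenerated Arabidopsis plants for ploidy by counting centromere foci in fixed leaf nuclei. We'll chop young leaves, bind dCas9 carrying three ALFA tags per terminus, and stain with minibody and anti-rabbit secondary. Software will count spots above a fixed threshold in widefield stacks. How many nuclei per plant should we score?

Before choosing a number, look at how your count depends on brightness, and your brightness on the number of attachment points per probe. A sparsely tagged probe recruits less detector, and any object that drops below a threshold is recorded as absent. Repetition doesn't average that away, because the error always runs downwards.

Your short ALFA arrays give up about half the available signal. If the faintest centromeres are near your cutoff, you'll undercount, and could class a tetraploid as something lower however many nuclei you score.

With your detection, signal is close to proportional to tag number between three and twelve. Put six tags on each terminus, and expect about twice what three on each would give. Don't go to twelve on each, which labels more weakly and raises background, perhaps by impairing dCas9. Five-residue glycine-serine linkers match the best tested design, but add no measurable signal themselves.

Then stain known diploid and tetraploid plants with the six-plus-six protein, set the threshold against a no-guide slide, and calculate your sample size from the spread of those counts.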